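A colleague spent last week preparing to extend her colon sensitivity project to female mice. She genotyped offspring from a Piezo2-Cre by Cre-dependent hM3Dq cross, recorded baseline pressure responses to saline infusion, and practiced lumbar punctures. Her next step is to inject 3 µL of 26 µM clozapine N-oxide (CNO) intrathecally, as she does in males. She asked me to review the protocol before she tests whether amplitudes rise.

The usual approach expresses hM3Dq across the Piezo2 lineage and trusts a small spinal dose to act locally, but in females that dose can cause dyspnea within half an hour. Reducing systemic CNO has provided no usable window either, and standard systemic doses kill. She should not inject these females.

She needs new Piezo2-Cre animals lacking the hM3Dq allele, with expression confined to colonic afferents. She should dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and distribute it among four sites in the colonic muscle, about 3 cm from the anus. Two months later, she can record before and within one to two hours after 2 mg/kg intraperitoneal CNO. Labeling should appear in T13–L2 and L6 ganglia but not L4.

I would also require males as positive controls and a sex-by-treatment test. Correctly labeled females may show no sensitization, which alone is no reason to escalate dosing. Because the supporting evidence is sparse, she should pilot the timing and monitor breathing.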